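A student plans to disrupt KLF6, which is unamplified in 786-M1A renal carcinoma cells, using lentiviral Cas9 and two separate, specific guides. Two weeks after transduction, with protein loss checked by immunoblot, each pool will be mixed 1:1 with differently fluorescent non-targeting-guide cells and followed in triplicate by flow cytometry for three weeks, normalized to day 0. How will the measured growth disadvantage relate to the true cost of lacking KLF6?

The KLF6 guides cut DNA and the non-targeting guide does not, so the pools differ in their exposure to double-strand breaks as well as in KLF6. Breaks can slow growth, but the effect is large mainly when a guide cuts many sites, as in an amplified region or with poor specificity. Here each guide cuts only a few copies. Most cutting and repair also finish within roughly the first week or so, and the resulting indels generally prevent recutting. By mixing at two weeks, the damage response will have largely passed, and normalizing to day 0 removes any earlier cell loss. Cutting is therefore very unlikely to sustain a disadvantage for another three weeks.

The measured disadvantage should be a good estimate of the true cost of lacking KLF6 in these culture conditions, provided that the immunoblot shows near-complete loss. Any cells retaining functional protein will make it somewhat conservative. The slope of the log ratio of knockout to control cells gives the difference in growth rate, and the two guides should give similar slopes.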